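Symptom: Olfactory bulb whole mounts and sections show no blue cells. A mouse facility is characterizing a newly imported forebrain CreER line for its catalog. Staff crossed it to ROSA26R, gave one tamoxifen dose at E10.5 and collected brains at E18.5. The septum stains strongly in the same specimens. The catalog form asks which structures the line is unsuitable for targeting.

Interpretation: The septum shows that the stain works. Bulb descendants could still be invisible if their progenitors escaped recombination or the neurons express too little reporter.

First action: Investigate the driver, because ROSA26R can label the bulb and most adult forebrain neurons. Verify Cre activity before bulb neurons are generated, and remove any retained neomycin cassette from the driver. Compare doses on consecutive days in separate litters. Each marks cells roughly 12 to 48 hours afterward, and being one day late can lose much of the bulb label.

Second action: Before listing the bulb as negative, breed the line separately to Tau-lox-STOP-lox-mGFP-IRES-nLacZ. Keep ROSA26R for progenitors, which this neuronal reporter misses. Compare identical doses, ages and section levels. Signal confined to the Tau cross suggests a ROSA26R false negative.

Limits: Experience varies among labs. ROSA26R apparently overlooks some neurons in Fgf8-CreER and Fgf17-CreER lineages, including in late embryos, but the evidence is qualitative and the cause unknown, so test this line directly.

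Interim catalog entry: Write "not detected," and specify the driver, dose timing and reporter.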